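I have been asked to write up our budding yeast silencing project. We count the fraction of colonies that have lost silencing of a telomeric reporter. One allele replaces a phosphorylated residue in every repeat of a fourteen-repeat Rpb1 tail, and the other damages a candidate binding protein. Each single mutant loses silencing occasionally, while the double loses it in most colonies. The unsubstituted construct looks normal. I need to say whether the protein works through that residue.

My first impulse is to write "parallel pathways", but the native tail has about twenty-six repeats. Our double mutant therefore carries a third mutation, the missing repeats. Shortening can turn epistasis into strong synergy while doing nothing visible alone. Even finding that the site mutant behaves alike at both lengths would not settle this, because length might matter only once the partner is damaged too.

So I need the substitution synthesized in every repeat of a native-length tail and installed at RPB1. Then I will score all eight combinations of length, site and partner in independent cultures. The short, unsubstituted tail with the mutant partner will tell me whether truncation alone drives the interaction.

At each length, with single-mutant frequencies a and b and negligible background, independence predicts a + b − ab and epistasis about max(a, b). Our singles are rare enough that these may overlap, so I will report intervals.

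The evidence for such reversals is narrow, and ours may hold up. The pathway paragraph still waits for the native-length double.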